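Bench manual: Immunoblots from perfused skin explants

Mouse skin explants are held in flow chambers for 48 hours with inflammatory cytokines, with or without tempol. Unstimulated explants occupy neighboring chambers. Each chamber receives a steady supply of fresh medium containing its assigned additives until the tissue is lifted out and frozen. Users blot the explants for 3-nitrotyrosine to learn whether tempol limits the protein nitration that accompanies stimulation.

1. Harvest at the normal 48-hour endpoint. A specially timed dose is needed in mice injected daily, whose skin signal drops within 30 minutes of tempol and rebounds by the following day. These explants receive fresh drug up to collection, so they have no washout period and need no extra dose.
2. Open one chamber at a time and snap-freeze its tissue at once. Leaving the others flowing keeps handling uniform.
3. Prepare lysates in 2% SDS buffer containing protease inhibitors, which solubilizes proteins and limits their breakdown.
4. Run about 50 µg of protein per sample and measure each full lane against a loading control such as GAPDH. A single band would represent only a fraction of the nitrated proteins.
5. Establish that cytokines alone raise the signal above that of unstimulated explants. Without this rise, the experiment cannot test protection.
6. Compare stimulated explants with and without tempol in the ordinary way. A lower value indicates less nitration during exposure, although the antibody cannot identify the nitrating agent.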